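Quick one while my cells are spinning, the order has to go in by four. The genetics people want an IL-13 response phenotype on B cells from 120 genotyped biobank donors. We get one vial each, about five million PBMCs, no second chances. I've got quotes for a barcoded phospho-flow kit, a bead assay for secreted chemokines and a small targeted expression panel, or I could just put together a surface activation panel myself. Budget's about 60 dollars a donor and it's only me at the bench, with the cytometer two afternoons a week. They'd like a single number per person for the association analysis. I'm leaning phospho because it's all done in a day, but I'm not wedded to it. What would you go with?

I'd build the surface panel, with CD23 induction on naive B cells as your number. Phospho can overrate poor responders, because donors express varying amounts of a truncated IL-13Rα1 that triggers pSTAT6 but dampens later responses. CD23 is also cheap and forgiving single-handed, whereas IL-13 pSTAT6 shifts are modest and timing-sensitive. Beads and bulk expression would largely reflect monocytes.

Order CD19, CD27, IgD, CD23, CD3/CD14 for a dump channel, fixable viability dye, Fc block, IL-4 and IL-13, each from one lot.

Plate 500,000 PBMCs per well in duplicate with medium, IL-13 (start at 10 ng/mL) or IL-4 as a positive control. Stain and fix all wells at 48 hours, and report the log ratio of IL-13 to untreated median fluorescence.

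Run twelve randomized donors per batch plus a reference donor. First, pilot dose, 24 versus 48 hours and repeatability on non-biobank cells. I'd choose phospho only if the geneticists specifically want receptor-proximal signaling.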